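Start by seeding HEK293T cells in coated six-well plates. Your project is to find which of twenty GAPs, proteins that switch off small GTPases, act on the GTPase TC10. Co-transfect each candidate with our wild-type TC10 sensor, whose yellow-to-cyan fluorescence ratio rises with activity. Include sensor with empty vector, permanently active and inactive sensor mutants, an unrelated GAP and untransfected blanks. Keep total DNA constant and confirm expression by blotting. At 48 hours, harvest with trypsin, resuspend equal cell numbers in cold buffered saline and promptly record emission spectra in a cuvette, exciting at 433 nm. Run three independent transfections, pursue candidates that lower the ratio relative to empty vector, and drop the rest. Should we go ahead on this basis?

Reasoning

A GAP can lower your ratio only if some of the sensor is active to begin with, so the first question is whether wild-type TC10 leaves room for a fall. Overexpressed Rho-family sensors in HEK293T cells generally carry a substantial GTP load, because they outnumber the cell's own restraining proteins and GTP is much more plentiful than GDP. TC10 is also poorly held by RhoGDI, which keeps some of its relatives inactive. All of that describes cells growing on a coated plate, however, and you will measure them after stripping them off it. Rho-family signaling is closely tied to adhesion and cell shape, both of which trypsin changes within minutes. If the harvest itself turned TC10 off, your empty-vector sample and your best GAP would read alike, however evenly you handled them.

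Nothing in your description establishes that it does. That part has to be found out by experiment, and the sensor's behavior in HEK293T cells, on the little evidence available, is to read high while they are attached and collapse to baseline after trypsin. You would be dropping candidates that had nothing left to switch off.

Do not run the screen in suspension. Keep the cells attached and measure their ratios by imaging or in a bottom-reading plate reader. Check beforehand that the attached wild-type sensor sits near the active mutant, and include p50RhoGAP as a positive control. If both checks pass, I would be reasonably confident in using the results to choose candidates.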